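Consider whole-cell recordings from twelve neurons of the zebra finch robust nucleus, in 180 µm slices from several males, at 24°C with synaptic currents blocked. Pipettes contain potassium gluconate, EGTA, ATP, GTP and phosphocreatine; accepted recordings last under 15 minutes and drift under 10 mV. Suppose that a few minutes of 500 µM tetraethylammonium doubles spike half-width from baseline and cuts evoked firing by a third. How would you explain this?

The informative detail is the low concentration. At 500 µM, tetraethylammonium blocks a large share of Kv3 current while largely sparing Kv2 and Kv4 channels. A doubling of half-width therefore means that a highly sensitive potassium current does much of the repolarising. Kv3 is the leading candidate because it opens rapidly near the spike peak and closes quickly afterwards, as neurons with narrow spikes require. BK and some Kv1 channels are also sensitive at this dose, and iberiotoxin and dendrotoxin would apportion any contribution from them.

Because each cell is compared with its own earlier baseline, could the change simply be rundown during whole-cell dialysis? The cells would have to deteriorate enough to double their spike width within the few minutes of drug application. That is unlikely in recordings lasting under 15 minutes, with energy substrates supplied and limited drift. Gradual rundown might add a little broadening, but it is a poor explanation for an effect this large and fast. Recording at 24°C also widens spikes, but it applies equally before and during the drug.

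It may seem odd that blocking an outward current reduces firing, but this follows from the timing of that current. Rapid repolarisation limits sodium channel inactivation during each spike, and the brief afterhyperpolarisation speeds recovery before the next. When repolarisation slows, fewer sodium channels are available for subsequent spikes. Broader spikes also admit more calcium and recruit more of the slower potassium currents, which can lengthen the interval further. With synaptic currents blocked, these changes can be attributed to the neuron's own membrane properties.

The explanation is that tetraethylammonium blocks a fast repolarising potassium current, most likely carried mainly by Kv3, which normally keeps these neurons' spikes brief and allows them to fire at high rates.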